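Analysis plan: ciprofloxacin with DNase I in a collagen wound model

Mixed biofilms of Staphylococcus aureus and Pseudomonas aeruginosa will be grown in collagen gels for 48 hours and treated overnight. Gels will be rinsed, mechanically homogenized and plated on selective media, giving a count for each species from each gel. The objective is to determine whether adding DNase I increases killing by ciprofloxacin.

Colony counts equal viable cells divided by the mean number of viable cells per colony-forming particle. DNase may shrink that divisor by loosening staphylococcal aggregates that withstand homogenization, so a two-arm comparison could understate killing.

We will therefore include vehicle (V), enzyme (E), antibiotic (A) and combination (C) arms, and also plate spent medium and rinses. For each species, we will report E − V and (C − A) − (E − V) from mean log10 counts, with confidence intervals. A positive first contrast will suggest dispersal. A negative second contrast will support enhanced killing, assuming similar inflation with and without ciprofloxacin. This adjustment has not been validated in our model.

Interpretation will depend chiefly on microscopy of the plated homogenates. If aggregation differs, samples from all arms will be washed and split, and one half briefly digested. Digestion must bring counts to a plateau, equalize particle sizes and spare a dispersed control culture.

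Equal counts at matched dispersion will be reported as no detectable extra killing. If matching fails, equal counts will be reported as unchanged recoverable CFU, with masking possible but unproven.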